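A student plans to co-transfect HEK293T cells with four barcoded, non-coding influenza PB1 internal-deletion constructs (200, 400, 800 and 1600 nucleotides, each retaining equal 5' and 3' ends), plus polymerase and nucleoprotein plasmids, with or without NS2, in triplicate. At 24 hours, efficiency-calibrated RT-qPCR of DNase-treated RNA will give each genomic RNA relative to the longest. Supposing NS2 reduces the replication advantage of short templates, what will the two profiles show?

Let's follow one template. For the first few hours it is simply transcribed from its plasmid while polymerase and nucleoprotein accumulate. Once coated, it is copied into complementary RNA and back again. A 200-nucleotide template finishes sooner and needs less nucleoprotein than a 1600-nucleotide one, so its advantage compounds. All four carry the same ends and encode nothing, so none changes the protein supply. Where NS2 is present, it builds up alongside the polymerase and acts during these rounds.

Is our molecule still reporting replication at 24 hours? It could be an uncopied plasmid transcript, which DNase would leave intact. Those would have to rival the replicated pool to hide the effect, whereas an active polymerase normally amplifies templates well above that background. A well lacking one polymerase subunit would show the floor.

Could NS2 instead send it out of the nucleus and out of our sample? Efficient export also needs M1, and there are no envelope proteins to package it. Whole-cell lysis recovers it from either compartment and stops copying immediately, so we capture what has accumulated.

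We therefore expect both profiles to end at 1 for the 1600-nucleotide RNA, by definition. Without NS2, relative abundance should climb as length falls, with the 200-nucleotide RNA probably highest. With NS2, the profile should be flatter, with the shorter RNAs closer to 1 and the largest drop at the short end. They can remain above 1, and these ratios alone won't tell us whether short templates lost or long ones gained.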